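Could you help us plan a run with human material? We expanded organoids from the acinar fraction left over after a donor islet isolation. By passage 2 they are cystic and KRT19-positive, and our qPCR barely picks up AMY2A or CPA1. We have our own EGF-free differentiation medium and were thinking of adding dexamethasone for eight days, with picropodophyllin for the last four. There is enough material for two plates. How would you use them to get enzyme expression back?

Give both drugs at the start and remove both on day 4. In mouse organoids they initiate the return to acinar identity but suppress enzyme expression later, so your draft risks blunting the rise you want. Human cells are untested, which makes this a pilot.

Feed 10 µM dexamethasone with 0.2 µM picropodophyllin on days 0 and 2. For the full medium changes on days 4 and 6, divide those wells into four groups receiving neither drug, dexamethasone only, picropodophyllin only or both. Keep a fifth group in your base throughout. Collect RNA on days 0, 4 and 8.

The separate add-backs will show whether each drug interferes in your medium. For day 8 AMY2A and CPA1, subtract the reference Ct from the target Ct to get ΔCt, then calculate 2^(ΔCt of add-back − ΔCt of withdrawal). A value above 1 favors stopping that drug.

Please don't select on KRT19 or MKI67, which can fall while maturation is still held back. Confirm your choice with further donors.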